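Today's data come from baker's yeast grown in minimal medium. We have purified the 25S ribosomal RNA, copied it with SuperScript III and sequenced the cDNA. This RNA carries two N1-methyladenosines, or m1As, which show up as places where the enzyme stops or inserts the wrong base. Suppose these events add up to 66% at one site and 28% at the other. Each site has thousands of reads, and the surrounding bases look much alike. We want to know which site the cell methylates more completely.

You cannot tell yet, even tentatively. Reverse transcriptase sometimes passes m1A and inserts the correct T, so a methylated molecule reads as unmodified. How often it does so depends on the site, and similar neighbours do not make the rates equal. Equally methylated sites can give very different signals, however deeply you sequence.

So here is what you do. First, take the reads covering the site's 3′ neighbour and find the fraction that end there. Call that a. Call the mismatch fraction among reads covering the site m. Your signal is s = a + (1 − a)m.

Second, confirm each signal with a methyltransferase knockout and correct for the background that remains. Other modifications, such as N6,N6-dimethyladenosine, can imitate m1A.

Third, report ranges. If our figures survive that correction, and stopped and read-through cDNAs are recovered equally, the occupancies are 66–100% and 28–100%. Notice that the second could be the higher one.

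Could synthetic standards narrow those ranges? Mixing modified and unmodified oligonucleotides gives you a fairly straight line, but its slope may not hold in native rRNA, even with matching sequence.

That is why the fourth step matters most. Measure an aliquot of the sequenced preparation by nucleoside LC-MS with an isotope-labelled internal standard. Multiply the molar m1A/A ratio by the number of adenosines per molecule to get m1A per RNA. Digestion pools the sites, so separate them using isolated fragments or single knockouts. Allow roughly 10% error, and check that they sum to the wild-type total.

Finally, divide s by occupancy. That detection probability belongs to that site under that protocol. Following one site across samples is safer than comparing sites, though still semi-quantitative.

The evidence for unequal detection is narrow, and RNA folding is only its suspected cause. I have no general correction factor to give you, so calibrate your own enzyme and conditions.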